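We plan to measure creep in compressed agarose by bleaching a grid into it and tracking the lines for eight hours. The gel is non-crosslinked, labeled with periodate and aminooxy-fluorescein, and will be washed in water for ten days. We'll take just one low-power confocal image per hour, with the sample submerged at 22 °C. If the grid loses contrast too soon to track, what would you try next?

Best answer: Most people would blame fading under the laser, but nine gentle exposures make that unlikely.

I'd look at the assumption that everything glowing in a washed solid is fastened to it. A network can hold unreacted label well enough to defeat rinsing, probably through weak interactions, while still letting it move over short distances. Any pattern written in that population gradually erases itself.

In your gel, free fluorescein would move from the bright squares into the dark lines. Periodate provides attachment sites only at chain ends, so there is little fixed dye to compete with it, and after ten days something like half the signal may be mobile. You would lose the late time points, or interpret blurring as rearrangement of the polymer.

More water is unlikely to rescue this, as free dye persists at three weeks. What brings it below detection is dissolving and reprecipitating the agarose, followed by a solvent soak. For each 150 mg of dry polymer, dissolve the rinsed material completely in 20 mL DMSO, add acetone until no further dense solid appears, and filter. Rinse with 100 mL acetone and leave overnight in another 200 mL. Finish with 50 mL water and 100 mL acetone, and air-dry for two days, shielded from light.

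Don't accept a dark wash as proof. Recast at 1.5% and bleach several 10 µm spots in an unloaded gel, following one for two hours. Start compressing once the recovery is indistinguishable from zero.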